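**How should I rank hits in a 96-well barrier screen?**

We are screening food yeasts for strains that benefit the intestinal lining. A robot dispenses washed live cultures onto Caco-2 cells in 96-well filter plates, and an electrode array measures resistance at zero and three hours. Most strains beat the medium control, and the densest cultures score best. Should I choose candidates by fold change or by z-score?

**Accepted answer**

Neither will give you a trustworthy ranking, so rescreen by dye passage. During roughly the first six hours, live yeast tend to increase resistance across Caco-2 layers whether they are benign or damaging. The effect can outweigh real junction opening, so a top scorer might be harming the barrier. Widespread hits that track inoculum density fit this pattern. Deposited yeast may add their own resistance, though metabolic explanations remain possible, and no accepted correction exists.

1. Use the array before dosing to reject poor monolayers.
2. Count the yeast and test each strain at low and high doses, such as 0.1 and 10 per epithelial cell. Put medium controls and a harmless reference yeast on each plate.
3. Dispense Lucifer Yellow into the upper wells with the yeast, at a final 1 mg/mL.
4. Measure receiver-well fluorescence, F, at 425 nm excitation and 540 nm emission. Do this at the start, then each hour for a minimum of seven hours. Pilot the time course before fixing a screening endpoint, because dye arrives slowly and early readings can miss a leak.
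5. Rank by 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). This score allows for the dye that healthy layers pass. Candidates should fall reproducibly below 100, and strains reproducibly above it cause leakage.
6. Assay cell death in parallel, since dead cells also let dye through.
7. For shortlisted strains, blot membrane-enriched extracts for occludin and ZO-1 at two, four and six hours. Stain ZO-1 and look for broken, widened or zigzag borders. Where proteins and flux agree, believe them over the electrodes.

The array can still screen sterile-filtered supernatants. Read on addition and around 90 minutes later against pH-matched medium.

This bias is documented for only three species on static, mucus-free Caco-2 cultures. Some of your strains may truly tighten junctions, and the flux screen will help you find them.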